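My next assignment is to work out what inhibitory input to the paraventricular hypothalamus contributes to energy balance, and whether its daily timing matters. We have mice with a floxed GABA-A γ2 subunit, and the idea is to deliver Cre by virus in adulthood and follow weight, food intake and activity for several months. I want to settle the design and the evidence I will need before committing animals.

The usual approach is to delete γ2, confirm smaller inhibitory currents, and treat everything afterward as disinhibition. Its flaw is that neurons in this nucleus die after adult deletion. The mice look like a success at four weeks, but have abundant apoptosis at eight and missing tissue at twelve. Even the early point has not been shown to be safe.

Survival therefore has to be measured. I need cleaved caspase-3 staining and NeuN counts against injected controls whenever I take physiology, and again at the end. Counts are essential because electrodes select living cells and a late stain can miss neurons already cleared. I can claim altered signaling only if neuron numbers hold and caspase stays at control levels.

For timing, the tool that works is adult replacement. I will combine the floxed alleles with a Cre-activated, constitutive Rosa26 γ2 copy and inject AAV-Cre-GFP at 8–10 weeks. Since an incorrect dose could mimic a lost rhythm, I will require steady, near-native protein at zeitgeber times 0, 6, 12 and 18. I am building the project around that line.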